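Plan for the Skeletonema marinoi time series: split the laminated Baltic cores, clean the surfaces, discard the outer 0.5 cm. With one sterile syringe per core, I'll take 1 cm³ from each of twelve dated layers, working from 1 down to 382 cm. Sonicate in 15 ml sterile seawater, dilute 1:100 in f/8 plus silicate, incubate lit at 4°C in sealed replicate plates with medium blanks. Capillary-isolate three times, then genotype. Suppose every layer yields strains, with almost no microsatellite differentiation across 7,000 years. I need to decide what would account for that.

A large population with a persistent seed bank could remain genetically similar for a long time. The same result would appear, however, if the supposedly ancient strains were young, so the question is where young cells could enter while the blanks stayed clean.

Transfer during culturing is possible, but contamination sufficient to populate every layer in sealed plates should also reach some medium blanks. It would tend to produce repeated identical genotypes too.

The syringe escapes that check. It enters the youngest, richest sediment first and then every older layer, bypassing the cleaned and trimmed surfaces. At roughly 100,000 viable cells per cm³, ten microlitres of surface mud holds a thousand cells. Carryover declines with successive samples and dilution, but residue around the plunger can keep shedding, while native viability falls steeply with age. In layers thousands of years old, a few introduced cells could outnumber the survivors and start growing sooner. Triple isolation would merely purify them. Because they come from a diverse population, they would yield distinct genotypes with similar allele frequencies, closely mimicking stability.

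The likeliest explanation is therefore recent cells carried down the core, and the result cannot establish 7,000 years of genetic continuity. Resample untouched sediment with a fresh sterile syringe for every layer, working from oldest to youngest. Apply tracer beads to exposed surfaces and carry sterile sediment through the whole procedure. Deep layers will probably yield fewer strains, or none. Stability becomes credible only if cleanly recovered strains still show little differentiation.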